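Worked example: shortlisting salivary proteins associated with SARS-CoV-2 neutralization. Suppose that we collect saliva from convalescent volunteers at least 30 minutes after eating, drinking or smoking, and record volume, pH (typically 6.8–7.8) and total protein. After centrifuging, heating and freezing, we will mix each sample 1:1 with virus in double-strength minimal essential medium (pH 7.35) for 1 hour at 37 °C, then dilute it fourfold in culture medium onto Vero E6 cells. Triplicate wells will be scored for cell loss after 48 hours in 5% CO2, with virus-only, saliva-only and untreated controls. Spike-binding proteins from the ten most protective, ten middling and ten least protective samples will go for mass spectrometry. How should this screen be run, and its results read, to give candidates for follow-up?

My first question is whether the ranking could reflect pH, since coronavirus stability and entry can depend on it. The samples span only 6.8–7.8, and mixing them with double-strength buffered medium will narrow that range. The virus tolerates an hour at such near-neutral values well. On the cells, saliva is only an eighth of the mixture, and medium bicarbonate and 5% CO2 set the pH. To sort the samples, differences of a few tenths of a unit would have to alter infection substantially, which is unlikely. I can plot protection against the recorded pH, but I see no need to adjust the samples.

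I also wonder whether the most protective saliva might simply be the most concentrated. That is more plausible, because flow rate changes many proteins together, but the recorded volume and total protein let me recognize it. Convalescent antibodies may likewise explain much of the protection, so other proteins could merely accompany them. That limits what a hit proves without preventing a useful shortlist.

I would run the screen as planned, scaling protection between each plate's virus-only and untreated wells and using the saliva-only wells to flag toxic samples before ranking. I would take equal saliva volumes from the three groups through the same spike capture, with a no-spike control for sticky proteins, and keep donors separate for mass spectrometry. My shortlist would be proteins enriched over that control, detected in most protective samples, and rising from the least protective through the middling to the most protective group, with priority for those whose trend survives allowing for total protein and immunoglobulin. Spike-binding IgA or IgG following that trend would be reassuring. The hits would be candidates associated with neutralization, to be tested by depletion from active saliva and by adding purified protein at salivary concentrations.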